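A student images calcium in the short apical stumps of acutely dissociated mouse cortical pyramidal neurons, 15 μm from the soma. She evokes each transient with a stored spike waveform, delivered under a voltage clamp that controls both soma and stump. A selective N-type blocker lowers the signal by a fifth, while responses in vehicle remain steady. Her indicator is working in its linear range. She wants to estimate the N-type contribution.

**When does blocker subtraction mislead?**

It misleads when drugs reshape the local spike. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 shrinks it, while N-type block widens it by reducing BK potassium current. Reports vary, so freely spiking preparations need their own local voltage checks, with a retest under BK block if widening comes early.

**Can that happen here?**

No, her clamp imposes the same waveform before and after the drug.

**What should she calculate?**

She should use 1 − drug/control = 1 − 0.8. N-type channels supply roughly 20% for this waveform.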